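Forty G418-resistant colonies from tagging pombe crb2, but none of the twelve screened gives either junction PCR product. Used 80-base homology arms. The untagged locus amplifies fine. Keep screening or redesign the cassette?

Check the junction PCRs, then screen the remaining 28 before redesigning. Off-target integration is the likeliest explanation, and with 80-base arms some pombe loci give only a few percent correct clones.

- Replica plate to YES, then back to 100 µg/mL G418, to eliminate unstable transformants.
- Amplify across the insertion site in your twelve, allowing enough extension time for the cassette. A wild-type band means the locus is untouched, so if that's what you already saw in these colonies, they're true negatives. A larger or missing band suggests integration with failed junction PCRs.
- Check that the cassette primers match your module and face outward, ideally by testing them on another tagged strain.
- For a C-terminal tag, confirm that the forward arm ends in frame just before the stop codon and the reverse arm is the reverse complement of downstream sequence.

If all forty are negative, keep the tag and marker but extend the arms to 300 to 500 bp by fusion PCR, which usually improves targeting considerably. Transform a few micrograms and allow overnight recovery on YES before selection. Order those primers now to avoid losing time.

Once you have a clone, sequence the fusion and spot it on camptothecin beside wild type and a crb2 deletion, since the C-terminal BRCT domains are needed for function.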